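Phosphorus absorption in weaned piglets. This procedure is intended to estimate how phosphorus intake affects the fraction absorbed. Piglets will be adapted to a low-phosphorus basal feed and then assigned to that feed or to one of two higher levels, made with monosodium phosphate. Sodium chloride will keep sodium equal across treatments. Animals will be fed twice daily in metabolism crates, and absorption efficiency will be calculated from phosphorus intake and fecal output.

1. Read the supplement line on the feed sheet. Monosodium phosphate adds acid at every dose, and sodium chloride does not, so the planned feeds vary in more than phosphorus. In rats, dihydrogen salt diets can increase intestinal uptake, an effect that might stem from acidity.

2. Measure the pH of every feed. Use the same weight of feed, volume of water and standing time for each slurry, so that differences reflect the feeds. If the readings differ, continue with the comparison below.

3. Prepare supplemented feeds that match the basal feed in pH. This is the most important step, since it lets phosphorus change while feed pH stays fixed. Supply each phosphorus level with a mixture of K2HPO4 and NaH2PO4. About 7 parts to 3 by weight gives pH 7.2 in AIN rodent food, but treat that as a starting ratio for pig feed and adjust it against slurry readings.

4. Recalculate sodium and potassium. The blend contributes substantial potassium at high doses, which the formulation must allow for.

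5. Pilot the basal, original high-phosphorus and matched high-phosphorus feeds side by side. Rat jejunal vesicles show no increase in uptake when all diets are at pH 7.2, but whole-animal absorption in pigs need not follow suit. Laboratories also reach conflicting results, so check whether the two supplements behave differently in this herd.

6. Hold meal times, adaptation and collection periods constant. Otherwise, differences in timing become mixed up with differences in feed.

7. Calculate apparent efficiency as (phosphorus eaten − fecal phosphorus) / phosphorus eaten. Compare each supplemented group with the basal group on this measure, as it is the one the main trial will use.

8. Name the effect according to the pilot. Assign a rise in efficiency to phosphorus only when the matched feed also produces it. Report a rise seen solely with the original feed as an effect of the monosodium phosphate diet, and use the matched feeds for the main intake curve.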